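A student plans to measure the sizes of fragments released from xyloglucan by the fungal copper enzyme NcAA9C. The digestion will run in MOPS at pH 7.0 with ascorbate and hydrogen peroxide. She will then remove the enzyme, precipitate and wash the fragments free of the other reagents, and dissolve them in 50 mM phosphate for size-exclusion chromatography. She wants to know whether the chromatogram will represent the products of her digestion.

The products of such a digestion reflect the buffer that surrounds the enzyme while it is working.

**1. When does phosphate change what NcAA9C does?**

It does so when it is present in the reaction. At pH 7.0, copper reduction by ascorbate is about tenfold slower than in MOPS, and the enzyme inactivates earlier during peroxide-driven turnover on xyloglucan. The initial rate stays normal, so judging a reaction buffer also takes a reduction rate and a full progress curve.

**2. Does that affect this student's samples?**

No. Her digestion runs in MOPS, and phosphate arrives only after the enzyme, ascorbate and peroxide are gone. There is no copper site left to reduce and no catalyst left to damage, whatever the mechanism of that damage.

**3. How should she proceed?**

She should equilibrate the column in 50 mM phosphate, calibrate it with polysaccharide size standards and inject the dissolved fragments. She can then convert elution volumes to apparent molecular masses and report that distribution as the product of her digestion.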